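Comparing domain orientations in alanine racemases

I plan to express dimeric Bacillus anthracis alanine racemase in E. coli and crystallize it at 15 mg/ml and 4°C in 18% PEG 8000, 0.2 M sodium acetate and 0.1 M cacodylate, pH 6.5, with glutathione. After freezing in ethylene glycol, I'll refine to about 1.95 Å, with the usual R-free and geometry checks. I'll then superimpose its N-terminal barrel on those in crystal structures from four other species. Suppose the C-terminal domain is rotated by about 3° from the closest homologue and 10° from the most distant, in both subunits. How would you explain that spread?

I'll first turn the angles into distances. For atoms roughly 20 Å from the hinge, 3° means about 1 Å of movement and 10° about 3.5 Å. Coordinate error at 1.95 Å is roughly 0.2 Å, and a domain's orientation averages over many atoms, so both rotations are measurable. The choice of barrel residues for superposition might shift them by a degree or so.

Could crystal neighbours be pushing the domains around? That happens readily with loose hinges, but alanine racemase is a head-to-tail dimer, with each C-terminal domain braced against its partner's barrel. That interface buries roughly a few thousand square ångströms per subunit, against a few hundred for a typical lattice contact. I could imagine packing and freezing contributing a degree or two in any of these structures, which matters for 3° but is unlikely to produce 10°. Agreement between the subunits also argues against local pushing, provided they are crystallographically independent, although dimerization couples them to some extent.

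I would therefore explain the spread mainly as species differences in how two conserved domains fit together. Substitutions and insertions at the hinge and dimer interface settle each enzyme at a slightly different angle, with the closest homologue differing least, while the shared active sites can retain their geometry. I'd map those sequence differences onto the interface and note any ligands bound in the comparison structures. I would call 3° essentially similar and 10° a real difference in domain arrangement, without treating the series as a catalytic opening and closing motion.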